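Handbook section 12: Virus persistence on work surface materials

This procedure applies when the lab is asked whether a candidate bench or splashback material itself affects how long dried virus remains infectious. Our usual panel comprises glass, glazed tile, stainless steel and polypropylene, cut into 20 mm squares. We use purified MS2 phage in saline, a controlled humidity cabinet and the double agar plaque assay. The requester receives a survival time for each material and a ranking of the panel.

Most people would begin by pipetting an identical drop onto every square. However, that drop spreads on glass and beads on polypropylene, leaving different numbers of infectious units per wetted area. Crowded deposits remain detectable longer. As a rough guide, expect a dose spread over ten times the area to last a fifth as long. Identical drops suit questions about natural splashes, provided their densities are reported. For questions about the material apart from spreading, proceed as follows.

1. **Measure footprints.** Take scaled photographs of 2 µL saline drops on each cleaned material, because the liquid and the cleaning both affect spreading.
2. **Calculate density.** Divide concentration × volume by total wetted area. Dividing by the square's 400 mm² would conceal the differences.
3. **Equalize density, several logs above detection.** This step matters most. Apply one dose and volume to equal marked areas, confirming that the liquid stays at the boundary. Where that is impossible, prepare each inoculum at target density × footprint / drop volume. Record doses and drying times, since this alternative leaves both unequal.
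4. **Include a tenfold lower density on every material.** This measures the density effect directly.
5. **Sample from deposition until titers are undetectable.** Fix temperature and humidity, since both alter decay. Fit log titer against log time with curvature allowed, dropping time zero because it has no logarithm. Give crossing times and confidence intervals at one detection limit so that results are comparable.
6. **Graph log survival time against log density.** A single curve points to density, while offsets at equal density point to other material effects. Verify the matching on one material using two dose and area pairs of equal density, which should survive similarly.

State in the report that applying this beyond glass and coated glass is an extrapolation, and that drying speed may contribute. The procedure is untested for porous, soiled or continuously wet surfaces.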